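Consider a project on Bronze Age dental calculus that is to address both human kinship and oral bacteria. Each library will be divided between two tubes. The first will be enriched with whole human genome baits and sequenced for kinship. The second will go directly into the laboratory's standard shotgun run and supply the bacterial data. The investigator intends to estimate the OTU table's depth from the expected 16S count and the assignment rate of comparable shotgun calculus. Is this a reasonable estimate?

The bacterial reads come from the second tube, which is set apart before enrichment. They are ordinary shotgun data, and the estimate is reasonable.

The route matters because calculus that passes through the whole human genome capture workflow has only about half the usual fraction of its apparent 16S reads assigned to OTUs. The proportion aligning to a 16S database does not fall, so a shotgun rate applied to such a library overstates its usable reads. Captured material must be budgeted from its own unique assigned reads per million sequenced.

Here, however, the microbial aliquot undergoes none of that workflow. Treating the first tube cannot alter the second, and no comparison before and after capture is needed.

The usual calculation therefore applies. Multiply the reads to be sequenced by the expected proportion of unique 16S reads, and then by the shotgun assignment rate. Order enough sequencing to reach the target, and set the rarefaction depth from the assigned counts once the data arrive.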